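Living systems keep turning over while we wait to measure them, and early differences can vanish.

Immunologists detect interferon in stimulated monkey blood cells by blocking secretion and staining what stays inside. Sooty mangabeys finish responding sooner than rhesus macaques, so a late block can make them look unresponsive.

Similarly, low oxygen initially suppresses interferon production by natural killer cells in mixed blood cultures. After a week the difference reverses, probably because the well-oxygenated controls divide and lose output. In both cases, a late reading misrepresents a prompt response.

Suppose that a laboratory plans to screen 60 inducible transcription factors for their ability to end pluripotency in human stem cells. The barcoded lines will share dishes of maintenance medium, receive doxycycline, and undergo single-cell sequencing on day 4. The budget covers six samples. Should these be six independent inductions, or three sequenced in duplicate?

Either design stakes everything on one delayed look at a changing population. Differentiating cells could disappear as the unblocked interferon does, while their neighbours, like the oxygenated controls, keep dividing. Replication would then faithfully reproduce an underestimate of the best factors.

In mouse embryonic stem cells in serum plus LIF, potent factors reshape transcription within 12–24 hours. Their cells then divide less and die more, so even three days' waiting loses strong hits. For human cells this is only a suspicion. Test it by inducing a few known strong and weak factors separately, measuring markers, cell counts and death at 12, 24, 48 and 72 hours. If the mouse pattern holds, run three independent inductions, taking the main harvest at about 24 hours and a second near 72.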